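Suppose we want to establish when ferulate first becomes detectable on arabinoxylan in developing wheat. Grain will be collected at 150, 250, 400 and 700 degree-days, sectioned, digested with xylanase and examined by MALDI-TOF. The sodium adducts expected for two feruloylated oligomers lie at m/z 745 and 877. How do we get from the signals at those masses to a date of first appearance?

Begin with what the enzyme releases. Young wheat can yield intense acetylated oligomers spaced by 42 Da, including ions at 743 and 875. Each has an isotope peak two units higher, so at ordinary resolution:

I(745) = F + r × I(743) + background.

Here F is the feruloylated contribution and r is the M+2 isotope ratio. The same holds for 877 and 875. A raw time course could therefore track acetylation.

Subtraction is fragile, because feruloylated peaks, even when visible in young grain, fall below roughly 1% of the nonferuloylated signal. Instead, eliminate the middle term by supplementing GH11 xylanase with CE6 acetylxylan esterase, increasing the dose until the ladders disappear. In one cultivar near 245 degree-days, this gives discernible feruloylated peaks where xylanase alone does not. The esterase might itself increase F, so resolving the isotopes is no assured substitute.

At each stage, compare average spectra from adjacent sections with and without esterase. Date first detection to the earliest stage at which both peaks exceed noise with the ladders absent.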